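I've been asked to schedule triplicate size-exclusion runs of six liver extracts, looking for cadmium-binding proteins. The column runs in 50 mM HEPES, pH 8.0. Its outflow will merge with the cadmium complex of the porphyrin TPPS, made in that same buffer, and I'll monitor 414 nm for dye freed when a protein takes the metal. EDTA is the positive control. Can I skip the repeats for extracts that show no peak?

The obvious worry is a pH jump upsetting the complex where the streams meet, but both are at pH 8.0. I'm less comfortable that my control reports from clean liquid, while every real signal must appear amid sample material. Whatever accompanies a target can stifle its detection, and a clean standard never feels it. In mass spectrometry screens, hydroxylamine carried over from an earlier step erases the signal of some proteins, possibly by destabilising them.

Here the company is protein itself. Proteins can bind metal-free TPPS and shift its absorbance toward the cadmium complex's band at 432 nm, only 18 nm away. A real binder could release dye and give no 414 nm peak. I'd drop a good extract, and even three runs would just repeat the miss.

So I can't skip anything on that basis. I'll make the reagent with 2 µM TPPS and 6 µM cadmium sulfate, let the 432 nm band form, and add 0.1% SDS, which suppresses the dye's binding to protein. The column stays detergent-free. Merging dilutes the SDS, so the first day goes to checking, at my flow ratio, that the complex is stable and that EDTA gives a 414 nm peak with extract present. Then I'll book the triplicates.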